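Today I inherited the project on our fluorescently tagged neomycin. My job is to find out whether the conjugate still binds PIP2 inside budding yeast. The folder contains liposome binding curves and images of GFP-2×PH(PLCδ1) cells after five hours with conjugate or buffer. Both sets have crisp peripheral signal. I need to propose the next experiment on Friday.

Most people would raise the dose, but even unmodified neomycin can leave this probe in place, probably because the probe wins the competition. I will instead shrink the PIP2 pool with myristoylated PI3K p110α, tuning induction to leave intermediate labeling. For active and kinase-dead strains, both free of kanMX, I will calculate untreated minus treated percentages of labeled cells. Sequestration predicts a greater difference with active enzyme. I will also look for selective growth inhibition using the gentler soluble p110α. Only the parent drug supports this design, so it will be my reference.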